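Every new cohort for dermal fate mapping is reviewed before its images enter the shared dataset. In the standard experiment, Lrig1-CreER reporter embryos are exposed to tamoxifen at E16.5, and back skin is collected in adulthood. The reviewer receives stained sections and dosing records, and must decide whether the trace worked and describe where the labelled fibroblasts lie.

1. Determine efficiency from a pilot litter, because dosing records cannot establish how much recombination occurred.
2. Choose the matching expectation. Sparse traces occupy mainly arrector pili and dermal papilla. Efficient traces also include papillary dermis, numerous dermal sheath cells and reticular fibroblasts. The adipocyte layer remains mostly unlabelled, apart from occasional Sca1+ cells.
3. Never use reticular dermis as the negative control, since that would fail successful traces. Uninduced animals provide the test for leakiness.
4. Record reporter-positive PDGFRα+ cells divided by total PDGFRα+ cells, by animal and compartment. Tally sheath cells and mature adipocytes separately so that they do not distort neighbouring counts.
5. Stain deep cells for Sca1, because adults lack Dlk1 protein and express CD26 in most reticular fibroblasts.
6. Compare matching hair cycle stages, because Lrig1 expression rises in anagen.
7. Request an E16.5 Dlk1-CreER trace when lineage separation matters, as its label should remain deep in adult telogen skin.
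8. Keep your own reticular baseline, especially for younger skin, because these expectations rest on limited, mostly adult material.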